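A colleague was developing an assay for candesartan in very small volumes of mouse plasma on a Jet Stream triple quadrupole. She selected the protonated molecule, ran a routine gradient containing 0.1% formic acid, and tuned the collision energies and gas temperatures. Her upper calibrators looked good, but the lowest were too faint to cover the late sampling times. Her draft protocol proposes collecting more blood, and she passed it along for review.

Before taking more blood, she should replace the formic acid with 1 mM ammonium fluoride. Acid seems the natural partner for [M+H]+, but on this source fluoride can lift most sartans about tenfold. The benefit depends on compound class, with acidic herbicides and perfluorinated acids in negative mode shifting only 20–40%. Because the evidence is narrow, she should inject replicates of a 5 ng/mL standard under both conditions, flushing between them, and take the ratio of mean areas. She should then confirm better signal-to-noise in plasma extracts.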